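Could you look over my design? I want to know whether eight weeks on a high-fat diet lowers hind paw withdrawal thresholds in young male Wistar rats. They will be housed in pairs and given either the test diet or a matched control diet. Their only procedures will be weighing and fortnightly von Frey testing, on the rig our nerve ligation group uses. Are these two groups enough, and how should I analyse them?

Yes, two groups are enough. An extra control matters when operated animals are being taken as normal. Two weeks after sham nerve ligation with transverse process removal, for example, rats like yours can overreact to strong filaments despite normal thresholds. That varies by lab, so your colleagues should check their own shams. Your rats have no operation to recover from, and the control-diet group already supplies an unoperated reference.

Choose the smallest threshold change you care about and calculate your numbers in cages, since cage mates share their food. Habituate the rats to the rig, take baselines, and assign cages to diets at random. Test both groups in mixed order at the same time of day, with the same filaments and withdrawal criterion. Conceal the allocation from the tester as far as body size allows.

Compare log thresholds at week eight, adjusting for baseline and including cage as a random effect. Report the diet effect with its confidence interval, alongside body weights. Go ahead with the two diets and your ordinary threshold test.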